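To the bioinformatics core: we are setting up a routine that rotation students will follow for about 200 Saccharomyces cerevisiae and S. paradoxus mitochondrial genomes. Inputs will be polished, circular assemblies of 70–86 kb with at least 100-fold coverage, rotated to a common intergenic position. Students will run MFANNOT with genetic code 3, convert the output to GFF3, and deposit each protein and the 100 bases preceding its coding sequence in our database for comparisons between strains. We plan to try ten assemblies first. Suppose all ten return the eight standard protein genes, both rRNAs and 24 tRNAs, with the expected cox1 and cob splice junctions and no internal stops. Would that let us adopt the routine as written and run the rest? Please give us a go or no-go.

The pilot would settle most of what could go wrong with gene finding. Polished assemblies at 100-fold coverage can retain homopolymer errors, but eighty genes without internal stops would argue against frequent frameshifts. Rotation to an intergenic position prevents genes from being split at the origin. Intron content varies between strains, yet correct cox1 and cob junctions in ten assemblies would be reasonable evidence that splicing is handled well.

The database, however, also depends on where each coding sequence begins, and none of the proposed criteria tests that. A start placed ten codons too early or too late can leave the gene count, junctions and reading frame intact while changing the protein's amino terminus and displacing 30 of the 100 upstream bases.

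Whether that matters depends on how common alternative starts are. Code 3 reads ATA as methionine and permits it as an initiator. Assuming upstream DNA of about 45% A and 45% T, roughly 9% of triplets are ATA and about 10% are stops. Reading backward from a true start, an in-frame ATA would therefore appear before a stop nearly half the time. This measures opportunity and is not an error rate, since the sequence is not random and MFANNOT uses homology to guide its calls. Still, nothing in the pilot shows that it chooses correctly. Nor would mistakes average out among such similar genomes. One consistently misplaced start would affect 200 of the 1,600 records, while a start that shifted with upstream polymorphisms could create false protein differences between strains. Checking eighty starts should take only an afternoon.

The decision is no-go as written, with high confidence that the criteria are insufficient, although misplaced starts remain only a risk. Add a step before deposition that aligns each start and its flanking sequence to the curated S288C gene and flags disagreements for review. Once the ten pilot assemblies pass or have been corrected, run the rest with that step retained.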